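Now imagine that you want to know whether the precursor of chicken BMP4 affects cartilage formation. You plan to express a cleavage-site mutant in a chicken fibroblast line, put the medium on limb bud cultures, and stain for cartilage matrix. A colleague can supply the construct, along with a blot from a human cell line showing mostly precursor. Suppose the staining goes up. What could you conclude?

You couldn't yet credit the precursor. Human GDF15 R193A curbs processing in several colorectal lines, yet leaves a mature-sized band in Caco-2. BMP4 may or may not do likewise, so check your fibroblasts. Express C-terminally tagged wild type and mutant, run their media on one reducing blot, and probe the tag. Mature-sized bands in both mean an incomplete block. In that case, first try scanning the whole precursor for candidate backup sites, two arginines separated by two residues. Save the word "uncleavable" until your own host shows negligible mature protein.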